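In newborn mouse somatosensory cortex, small tracer injections into the internal capsule or cerebral peduncle mainly label neurons born on embryonic day 13.5 (E13.5). They miss essentially the whole, smaller E12.5 cohort, as does callosal tracing. Calling everything without subcortical label intra-telencephalic (IT) therefore makes these early neurons IT without evidence.

Your best bet is to identify IT neurons by filling the corpus callosum, and to base birth order on positively traced cells. Callosal filling is workable, though not shown to classify more accurately than exclusion. Expect traced extra-telencephalic (ET) births to peak at E13.5, with deep-layer callosal births overlapping but later overall.

The E12.5 cells may be non-IT layer 6 neurons, in which case calling them IT could wrongly make IT production seem to start first. They could instead be IT or local neurons that never cross the callosum, so calling them ET could exaggerate ET's head start.

Inject early. Expect callosal label in about 30% of layer 6 neurons after injection by postnatal day 5 (P5), versus 10% at maturity. The likely reason is axon pruning. This isn't a like-for-like comparison, because tracer transport time and injection settings also differ and could contribute. Age matters little in layer 5, where later injections remain reasonable.

1. Give each pregnant female one 50 mg/kg intraperitoneal EdU pulse, covering E12.5 through at least E14.5 across litters. The plug morning is E0.5.
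2. At P5, inject 0.5% fluorescent cholera toxin B subunit into the callosum, 1.0 and 1.4 mm behind bregma and 0.5 mm lateral. Spread 460 nl per site over depths of 1.05–1.35 mm, at up to 9.2 nl per second. In pilots, confirm confinement to the tract after two hours.
3. Inject 27.6 nl of a second color into the capsule or peduncle on the side you will analyze, opposite the callosal injection.
4. Analyze at P10. Reject poorly filled brains, expecting callosal label in most upper-layer and layer 5A neurons and roughly 30% of layers 5B and 6. Expect almost no double labeling.
5. For each tracer and layer, count traced EdU-positive neurons per section at each birth date, then divide by the sum across dates.

If your conclusion depends on the untraced cells, stain for NeuN, TLE4 and CTIP2. If they mostly carry these last two ET markers, treat them as presumptive ET and try thalamic tracing to confirm.

This holds in the barrel field, mainly in C57BL/6J mice, so check before relying on it in other areas or species. Subcortical tracing remains right for identifying the ET neurons it labels.

By default, fill the callosum at P5, compare birth dates among traced neurons, and report untraced cells as unclassified.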